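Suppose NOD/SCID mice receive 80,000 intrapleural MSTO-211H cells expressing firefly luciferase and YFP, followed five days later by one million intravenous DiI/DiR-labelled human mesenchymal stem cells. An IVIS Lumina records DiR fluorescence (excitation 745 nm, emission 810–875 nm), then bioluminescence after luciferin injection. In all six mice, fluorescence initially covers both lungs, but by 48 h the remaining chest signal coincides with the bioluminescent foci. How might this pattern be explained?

Two-reporter imaging was developed for labels that are spectrally separate and stay with their cells, so the question is whether both conditions hold in this chest.

The tumour's own light could in principle mimic colocalisation. However, YFP absorbs near 514 nm and emits near 527 nm, so a 745 nm lamp will not appreciably excite it. Firefly luciferase emits mainly around 560–620 nm, with very little beyond 810 nm, and fluorescence is recorded before luciferin is given. Any substrate from an earlier day's session should have largely cleared. Leakage would have to rival a bright, externally excited dye, and it should fall short by orders of magnitude.

Membrane dyes were established on living cells whose membranes retain them, but they also remain fluorescent in debris and can pass to phagocytes. Many intravenously injected stem cells die in the lungs, and NOD/SCID mice still have macrophages, so some signal at 48 h may be second-hand. To explain the whole pattern, though, that dye would have to leave the lungs and concentrate at pleural tumours within two days in all six mice. Debris is more likely to be cleared locally or carried to the liver and spleen. Dye transfer therefore limits estimates of viable cell number more than it undermines the localisation.

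The likeliest explanation is that the large stem cells first lodge in pulmonary capillaries, giving the bilateral signal. Most then die or clear, while a fraction migrates to, or is preferentially retained at, the tumour deposits in response to chemokines and adhesion signals. This is the expected pattern of tumour homing, although it does not show that most injected cells arrived. Since planar imaging resolves only millimetres and gives little depth information, sections showing intact DiI-positive, YFP-negative cells bearing a human marker within the tumours would confirm their incorporation.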